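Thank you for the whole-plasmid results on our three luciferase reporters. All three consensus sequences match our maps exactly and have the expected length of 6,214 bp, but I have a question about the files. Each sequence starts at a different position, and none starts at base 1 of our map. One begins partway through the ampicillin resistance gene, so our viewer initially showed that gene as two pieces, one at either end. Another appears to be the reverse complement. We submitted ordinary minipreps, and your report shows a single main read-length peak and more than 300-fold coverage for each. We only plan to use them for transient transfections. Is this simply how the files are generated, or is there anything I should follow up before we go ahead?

This is simply how the files are generated, and you can go ahead with your transfections. An exact match at the expected length, a single main read-length peak and more than 300-fold coverage are just what you want to see.

A plasmid is circular, but a sequence file has to begin somewhere, so the assembly software opens the circle at a position unrelated to your map's numbering. In one file, that position happened to fall inside the ampicillin resistance gene, which is intact in the plasmid itself. Both strands are sequenced and the software can report either, so the reverse complement also describes exactly the same molecule. Your insert has not flipped relative to the backbone.

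If you would like the files to line up with your maps, mark each sequence as circular in your viewer, reverse complement the one that needs it, and set the origin to the position matching your base 1. Save these as copies and keep the originals for your records.

For the transfections, minipreps are usually adequate in robust lines such as HEK293T, while endotoxin-free preps are worthwhile for primary cells or reporters of inflammatory signalling. Prepare all three the same way if you will be comparing them, since DNA quality affects the luciferase signal.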